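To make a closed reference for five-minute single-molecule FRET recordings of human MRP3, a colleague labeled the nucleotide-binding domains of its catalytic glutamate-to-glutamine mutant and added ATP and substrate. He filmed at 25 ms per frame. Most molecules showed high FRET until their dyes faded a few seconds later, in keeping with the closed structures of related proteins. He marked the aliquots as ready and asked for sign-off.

Approval should wait. Brief movies and structures establish that closure is common, but molecules reopening every half minute would look the same, and this mutation sometimes adds no closed time at all.

He should image the mutant, vanadate-trapped wild type and untrapped wild type with exposure low enough to follow them for five minutes. Each needs a closed occupancy, since vanadate can leave transporters mostly open, and a bleach-corrected dwell. A trap passes if it clearly outlasts the untrapped protein and averages over about 430 seconds, which keeps half the molecules closed throughout.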